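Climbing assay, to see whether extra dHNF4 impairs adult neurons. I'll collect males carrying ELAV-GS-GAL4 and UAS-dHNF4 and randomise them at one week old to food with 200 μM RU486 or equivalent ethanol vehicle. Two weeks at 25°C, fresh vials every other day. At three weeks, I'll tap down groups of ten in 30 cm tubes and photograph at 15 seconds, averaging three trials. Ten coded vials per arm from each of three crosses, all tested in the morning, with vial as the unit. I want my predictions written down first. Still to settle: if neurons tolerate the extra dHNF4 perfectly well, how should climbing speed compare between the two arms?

Consider what one of your males experiences. He shares his genotype and first week with the controls, including any leaky dHNF4 expression during development. He then gets the same ethanol, temperature and transfers, but also eats RU486, which activates GeneSwitch in his neurons. Fresh food keeps induction going, and a short wait in the climbing tube is far too brief for the drug and accumulated protein to clear. He is still induced when you tap him down.

The main question is whether that fortnight slows him for reasons unrelated to dHNF4. RU486 can make food less palatable, particularly on poor diets, and the drug or activated GeneSwitch can have effects of its own. To change your prediction, these would have to leave him weak enough to blunt a brief, strongly driven escape response. With a conventional 200 μM dose, adult-only exposure and ordinary food, I would expect any such effect to be small. Using males also avoids the drug's effects on mated female physiology.

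After the tap, he rights himself and climbs for 15 seconds. He would need to average 2 cm per second to reach the top. Some three-week-old males may manage that, but most would have to arrive before the photograph to hide a substantial deficit. Your images will show whether that happens, and it would not create a difference between equally healthy arms.

I would write down that, if neurons tolerate the extra dHNF4, climbing speed should be about the same in the RU486 and vehicle arms, with both showing the same normal slowing with age. If the induced flies do turn out slower, compare driver-only males with and without RU486 before attributing the deficit to dHNF4.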